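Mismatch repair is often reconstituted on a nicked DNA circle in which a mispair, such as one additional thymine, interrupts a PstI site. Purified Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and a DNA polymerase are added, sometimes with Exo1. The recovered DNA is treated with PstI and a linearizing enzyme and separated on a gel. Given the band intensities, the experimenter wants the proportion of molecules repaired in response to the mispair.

The calculation follows from the ways a molecule can be cleaved.

1. Define the measurement as C = 100 × fragments / (fragments + full-length linear DNA). It counts double-strand breaks, whatever their origin.

2. Let R be the percentage of molecules whose site was restored by synthesis. PstI cuts these on both strands.

3. PstI also nicks the insertion-free strand of unrepaired +T sites. To verify this, digest supercoiled heteroduplex with PstI alone and look for nicked circles.

4. An Mlh1-Pms1 nick on the opposite strand, within about five nucleotides, usually completes that break. Confirm this using prenicked oligonucleotide heteroduplexes. Call the percentage cleavable without synthesis A. It is small, but matters when R is small too. A cytosine-cytosine mispair reduces it, and magnesium alone or Exo1 may also do so.

5. Removing Mlh1-Pms1, Msh2-Msh6, PCNA or RFC should abolish the nicks, concealing A. Measuring it requires removing polymerase and nothing else, which gives C(no polymerase) = A. Check once that this signal disappears with endonuclease-dead Mlh1-Pms1.

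6. With polymerase present, some molecules belonging to A are truly repaired. Calling this overlap X, and assuming equal nicking in both tubes, C(complete) = R + A − X.

7. Subtraction gives C(complete) − C(no polymerase) = R − X. Since X is unknown, this only approximates R, and both raw readings should be reported.

8. R still includes synthesis that ignores the mispair. Limit it with lower enzyme concentrations, a 3′ nick or polymerase ε.

9. With polymerase δ, a tube lacking Msh2-Msh6 must not be subtracted. The yeast complex suppresses strand displacement by binding PCNA, so its absence can inflate background. Use Msh2-Msh6(F337A), which preserves suppression but is defective in mispair binding. Repair that disappears with this mutant is mispair dependent.

10. Suppression is not universal. Your system shows it if displacement is greater without the complex than with the mutant.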